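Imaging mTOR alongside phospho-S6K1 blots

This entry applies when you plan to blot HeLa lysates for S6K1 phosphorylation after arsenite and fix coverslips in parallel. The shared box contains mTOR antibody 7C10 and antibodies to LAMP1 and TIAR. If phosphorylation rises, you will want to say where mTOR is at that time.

1. Obtain an antibody reported to stain granule mTOR as well. In arsenite-stressed HeLa cells, 7C10 reveals late endosomes and lysosomes, while another antibody reveals stress granules.
2. Treat sister coverslips exactly like the blot cultures, so that results correspond.
3. Apply one mTOR antibody per coverslip, with LAMP1 and TIAR co-stains, to identify each pool.
4. Do not credit the rise to lysosomes because 7C10 leaves granules dark. Missing staining does not prove absence, and location does not measure activity.
5. Present both patterns beside the blot, naming their antibodies so readers can trace each location.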